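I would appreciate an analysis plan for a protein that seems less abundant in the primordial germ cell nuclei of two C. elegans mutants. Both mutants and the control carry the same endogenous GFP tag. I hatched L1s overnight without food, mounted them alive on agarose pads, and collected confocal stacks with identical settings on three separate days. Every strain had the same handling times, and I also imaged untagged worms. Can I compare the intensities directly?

Yes, you can. Identical handling times become a concern when L1s are digested with pronase to admit antibodies, because strains open at different rates and a slow one can appear to lack the protein. Your larvae were imaged alive and make their own fluorophore. No staining reagent has to cross the cuticle, so the standard analysis applies.

1. Code the files so that you are blind to genotype, and exclude stacks with movement or saturated pixels.
2. Outline the Z2 and Z3 nuclei at their central planes and measure mean GFP intensity.
3. Subtract background, using the same region in your untagged worms to estimate autofluorescence.
4. Average the two nuclei to obtain one value per larva.
5. Calculate each strain's mean for each day, and compare genotypes with day as a blocking factor. Show the individual larvae, and report each mutant's difference from the control with a confidence interval.

A reduction that holds across days can be reported as lower nuclear levels of the tagged protein. Keep your uniform schedule for further replicates.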